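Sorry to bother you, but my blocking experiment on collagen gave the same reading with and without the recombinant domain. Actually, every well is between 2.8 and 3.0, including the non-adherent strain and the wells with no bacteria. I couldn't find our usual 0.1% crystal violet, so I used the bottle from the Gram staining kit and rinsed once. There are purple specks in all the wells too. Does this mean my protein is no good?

No, this plate says nothing about your protein. Wells without bacteria read just as high, so you are measuring leftover dye, and 2.8 to 3.0 is near the ceiling of many plate readers. Gram crystal violet is typically 0.3 to 2%, and one rinse would leave plenty behind. The specks are most likely precipitated stain.

Make fresh 0.1% crystal violet by dissolving 50 mg in 50 mL of water, or dilute the kit stain according to its label, and pass it through a 0.22 µm filter. After washing off unbound bacteria and fixing as usual, stain with 100 µL per well of a 96-well plate for 10 to 15 minutes, without letting the stain dry. Rinse gently with 200 µL of water at least four times, until the rinse is colourless. Blot upside down, air dry, dissolve the dye in 100 to 150 µL of 30% acetic acid for 15 minutes, and read at 570 to 595 nm.

Before using more protein, run a small test in triplicate with uncoated empty wells, collagen alone, the non-adherent strain and the adherent strain. Collagen alone should look almost colourless and typically read below about 0.2, with the non-adherent strain close to it and the adherent strain clearly higher. If only the coated blanks stay purple, the collagen is holding dye, so use a thinner coat, around 10 µg/mL. If both blanks stay purple, revisit the filtering and rinsing. Should the adherent strain exceed about 1.5, dilute all the extracts equally and reread.

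Once those controls separate, repeat the blocking with a few concentrations of your domain, say 0.1, 1 and 10 µM, alongside matched buffer, and subtract the collagen blank. Include domain without bacteria too, since crystal violet also stains protein. I wouldn't try to rescue the old plate, as the specks would swamp any real difference even after dilution.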